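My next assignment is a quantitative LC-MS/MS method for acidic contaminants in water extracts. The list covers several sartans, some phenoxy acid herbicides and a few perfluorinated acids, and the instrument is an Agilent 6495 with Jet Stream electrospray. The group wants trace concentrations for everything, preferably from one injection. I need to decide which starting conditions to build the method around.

The sartans should drive my choice of additive, because they have the most at stake. For most of them, 1 mM ammonium fluoride yields around ten times the [M+H]+ response of 0.1% formic acid, on one such instrument at any rate. My reflex of acidifying for positive mode could throw that away.

The herbicides and perfluorinated acids, read as [M−H]−, move by only some 20–40%, and not necessarily upward. I can acquire them in negative mode and the sartans in positive mode within one run.

To confirm the choice in my matrix, I will fortify an extract at 5–10 ng/mL and inject 2 µL in triplicate under each additive. That needs a flush in between, generous acquisition windows, and an unchanged column, gradient and source. I will examine area and signal-to-noise for every weaker transition, returning to formic acid only if fluoride fails to improve signal-to-noise for the compounds that limit the method. The first bottles I prepare will contain 1 mM ammonium fluoride.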